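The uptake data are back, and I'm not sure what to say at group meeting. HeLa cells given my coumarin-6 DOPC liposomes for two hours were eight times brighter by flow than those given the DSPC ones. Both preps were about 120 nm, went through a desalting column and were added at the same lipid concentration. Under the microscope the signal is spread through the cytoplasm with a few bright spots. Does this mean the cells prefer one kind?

Not yet. Coumarin-6 readily leaves liposomes and enters cells by itself, and fluid DOPC generally gives it up faster than rigid DSPC. Your diffuse signal fits dye transfer, whereas endocytosed liposomes should look mostly punctate. DSPC may also have retained less dye during preparation. It holds some lipophilic compounds far less well than DOPC, probably because its chains pack tightly, so matching size and lipid doesn't ensure equal dye doses.

To see whether that applies to coumarin-6, dissolve equal lipid amounts of both preps in methanol and compare fluorescence before the meeting. If time allows, repeat the uptake at 4 °C with a free dye control. Substantial intracellular staining in the cold points to transfer. To measure uptake properly, remake both with about 0.2 mol% DiD and normalise to each prep's brightness.

For now, I'd say: "DOPC gave eight times more cellular coumarin-6 signal, and I'm checking whether that reflects loading, dye transfer or liposome uptake."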